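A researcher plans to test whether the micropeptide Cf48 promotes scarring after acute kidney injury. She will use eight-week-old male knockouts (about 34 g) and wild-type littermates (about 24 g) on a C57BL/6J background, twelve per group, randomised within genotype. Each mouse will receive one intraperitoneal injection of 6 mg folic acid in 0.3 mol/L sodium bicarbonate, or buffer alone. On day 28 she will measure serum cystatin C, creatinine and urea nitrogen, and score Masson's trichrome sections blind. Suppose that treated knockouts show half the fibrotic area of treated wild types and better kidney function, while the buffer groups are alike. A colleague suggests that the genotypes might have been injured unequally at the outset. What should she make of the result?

I notice that the dose is fixed per mouse, although the mice differ considerably in size. Six milligrams in a 24 g wild type is 250 mg/kg, a standard injuring dose. In a 34 g knockout it is about 176 mg/kg, roughly 30% less.

Is that enough to halve the fibrosis? Folic acid injures the kidney largely by precipitating in the tubules, and that depends steeply on the concentration reached. Dropping from 250 to 176 mg/kg could readily turn severe injury into a milder episode that mostly repairs. Since later scarring tracks the initial damage, I would expect less fibrosis and better function in the knockouts even if Cf48 had no role in scarring.

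I wonder whether the extra ten grams could be mostly fat, leaving kidney size and fluid volume similar. That would narrow the real exposure gap, but nothing here establishes it, and it means that dosing by weight would not guarantee equal injury either. The matching buffer groups only tell me that the uninjured kidneys look alike. Randomising within genotype cannot remove a weight difference between genotypes, and day 28 measurements cannot distinguish a smaller insult from better recovery.

So I think the colleague is right, and she should not take this result as evidence that Cf48 promotes scarring. The lower dose per kilogram could explain much or all of it. She should repeat the experiment with weight-based dosing, starting at 250 mg/kg in a pilot, and measure urea nitrogen and creatinine at about 48 hours, with tubular injury histology in an early subset. If necessary, she should adjust the doses until the acute injury matches. Less fibrosis after equal initial injury would support her hypothesis, as would protection when Cf48 is suppressed only after the injury is established.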